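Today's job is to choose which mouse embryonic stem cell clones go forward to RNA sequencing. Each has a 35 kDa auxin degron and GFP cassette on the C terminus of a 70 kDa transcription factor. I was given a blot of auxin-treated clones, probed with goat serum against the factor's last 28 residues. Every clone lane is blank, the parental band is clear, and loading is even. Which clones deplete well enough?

I cannot choose yet. Fusing a tag to this tail could abolish the serum's binding, even after denaturation, so undepleted clones might look blank too. I will run parental cells and clones with and without auxin, probing replicate blots with the serum and an N-terminal antibody. Untreated clones must show a band near 105 kDa before any loss counts. If neither antibody finds it, expression is unconfirmed. Using one that does, I will rank clones by 1 − (treated signal / untreated signal), with loading-normalised signals in the linear range.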